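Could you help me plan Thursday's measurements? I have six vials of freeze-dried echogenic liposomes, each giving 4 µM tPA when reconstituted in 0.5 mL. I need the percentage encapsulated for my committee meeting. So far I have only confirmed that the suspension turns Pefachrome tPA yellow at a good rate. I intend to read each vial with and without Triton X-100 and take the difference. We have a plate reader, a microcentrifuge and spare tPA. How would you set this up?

Get some active PAI-1 before Thursday, because the difference you intend to take could be zero even in well-loaded vials. Enclosed tPA in this type of liposome can already cleave Pefachrome. It is shielded from proteins, however, so a protein inhibitor can distinguish it from exposed enzyme.

1. Have your suspension in 20 mM HEPES, 130 mM NaCl, pH 7.4. Make a matching solution from your spare tPA and treat it identically.
2. Split each sample four ways, keeping final volumes equal. A gets buffer, B gets PAI-1, C gets Triton, and D gets both.
3. Give C and D five minutes in 0.5% Triton at room temperature. Then give B and D five minutes with a threefold molar excess of active PAI-1. For a 10 µL aliquot, that means 120 pmol.
4. Dilute 40-fold, then serially, in buffer with 1 mg/mL BSA.
5. Combine 100 µL with 100 µL of 2 mM Pefachrome. Take initial slopes at 405 nm, subtract blanks, and keep dilutions where rate tracks concentration.
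6. Present **100 × B/A** as the percentage of active tPA enclosed, with 100 × D/C beside it. Expect that background to be a few percent.

Please don't discard the run when B turns yellow despite the inhibitor. If free tPA is nearly silenced, D is far below B, and more PAI-1 makes no difference, that color comes from the very enzyme you want to count.

The support for this comes from one formulation, and other labs differ on how much lysis adds, so test your own vials. Divide C by the C/A ratio of free tPA to remove Triton's effect. If this corrected C clearly exceeds A, substrate entry may be limiting, and you should use it in 100 × [1 − (A − B)/C].

Tell your committee that the result shows shielding, which does not prove that the enzyme sits in the lumen.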